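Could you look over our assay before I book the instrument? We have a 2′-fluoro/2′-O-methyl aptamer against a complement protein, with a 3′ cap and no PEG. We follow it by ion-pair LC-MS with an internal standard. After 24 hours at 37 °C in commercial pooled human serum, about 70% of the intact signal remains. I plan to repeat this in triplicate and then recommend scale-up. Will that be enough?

Spend the instrument time on at least three separate human sera, with a clinically validated aptamer run beside yours. Half-lives can differ more than tenfold between sera, so triplicates in one pool describe only that pool, however precise the detector.

Order the capped, unPEGylated pegaptanib oligonucleotide and use it to find your most reactive serum. None should be heat-inactivated. Incubate both molecules in each at 37 °C, matching concentration and serum fraction. Collect at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. For time zero, add aptamer to serum that is already quenched.

Integrate only the full-length species, normalize to the internal standard and time zero, and fit exp(−kt). The half-life is 0.693/k. Divide yours by the benchmark's, serum by serum.

Scale up if the ratio is at least one in reactive serum, survival in ordinary sera suits your application, and the surviving aptamer still binds. Redesign if it repeatedly falls short. This working rule rests on little evidence, so repeat close calls independently.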